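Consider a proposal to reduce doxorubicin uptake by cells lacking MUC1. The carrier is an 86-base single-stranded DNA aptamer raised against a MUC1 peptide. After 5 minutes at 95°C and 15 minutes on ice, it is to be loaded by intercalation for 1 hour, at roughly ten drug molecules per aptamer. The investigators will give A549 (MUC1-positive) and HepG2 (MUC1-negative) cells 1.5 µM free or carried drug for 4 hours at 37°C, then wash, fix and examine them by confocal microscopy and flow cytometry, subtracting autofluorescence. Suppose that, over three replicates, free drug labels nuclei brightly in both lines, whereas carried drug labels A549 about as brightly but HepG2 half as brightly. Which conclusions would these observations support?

The observations support partial selectivity: the carrier roughly halves doxorubicin accumulation in HepG2 while preserving delivery to A549. Free drug labels both lines brightly, and each line is compared with its own free-drug reference, so HepG2 is not simply poor at taking up doxorubicin. Intercalation could conceivably distort the aptamer and weaken binding, but that would reduce A549 labelling, and the loaded carrier delivers about as well as free drug. The remaining HepG2 signal could reflect released drug or nonspecific uptake. The pattern is consistent with MUC1-mediated entry, although establishing that mechanism would take a scrambled aptamer or MUC1 competition, and selective killing would require a viability assay.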